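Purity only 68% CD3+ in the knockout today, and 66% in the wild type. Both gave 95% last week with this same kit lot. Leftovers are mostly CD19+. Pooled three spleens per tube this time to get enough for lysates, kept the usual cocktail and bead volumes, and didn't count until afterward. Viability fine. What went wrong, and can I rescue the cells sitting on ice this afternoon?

You almost certainly overloaded the kit. Three spleens left too little antibody and too few beads per cell, so B cells, the most abundant unwanted population, slipped through in both genotypes. You can rescue them this afternoon with a second round:

- Count each sample, spin at 300 g for 5 to 10 minutes, and resuspend in isolation buffer at the kit's concentration (commonly 100 million cells/ml), respecting its minimum volume.
- Add both fresh cocktail and fresh beads, scaled to total cells. Beads alone may miss poorly labeled B cells.
- Use the normal incubations and magnet step, treating both genotypes identically.
- Check CD3, CD19 and viability on an aliquot before lysing.

You have a good chance of getting above 90%, though you'll lose some T cells. If B cells persist or cocktail is short, deplete with CD19 or B220 beads. I wouldn't lyse them as they are, because even equally matched contamination can mask a T cell difference.

Wash in cold, protein-free PBS before lysis so serum or BSA doesn't inflate your protein assay. If these are for phospho-blots, note the extra handling, which can shift basal signaling.

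Next time, count first and budget for roughly 100 million cells per spleen, splitting across tubes if you exceed the magnet's capacity.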